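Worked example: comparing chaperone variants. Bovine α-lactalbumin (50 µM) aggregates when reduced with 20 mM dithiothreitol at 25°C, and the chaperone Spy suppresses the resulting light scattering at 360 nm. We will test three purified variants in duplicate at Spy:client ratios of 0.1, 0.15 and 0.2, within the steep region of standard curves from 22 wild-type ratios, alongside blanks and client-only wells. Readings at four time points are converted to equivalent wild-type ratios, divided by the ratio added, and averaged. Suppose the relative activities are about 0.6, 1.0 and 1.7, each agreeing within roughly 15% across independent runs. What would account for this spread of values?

If these numbers proved wrong despite good controls, I would first suspect the conversion from scattering to activity. Scattering is nonlinear in aggregate amount, but the wild-type curve absorbs that nonlinearity because it uses the same client and conditions. My variants correspond to wild-type ratios of about 0.06 to 0.34. The extremes may be less precise if the curve flattens there, but that would hardly turn wild-type behaviour into 0.6 or 1.7, since a wild-type-like sample would read in the steep region. The 15% variation is also small beside a nearly threefold spread.

What repeats could not reveal is a wrong stock concentration, which would carry straight into every result. I would need about 40% less protein than assumed in one stock and 70% more in another. Ordinary quantification errors are roughly 10–20%, so this is unlikely for purified variants. A substitution adding or removing tryptophan or tyrosine would require its own extinction coefficient, but nothing here suggests that was missed.

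I would attribute the spread to real differences in how well the variants suppress aggregation of reduced α-lactalbumin. One is about 60% as effective as wild type, one is indistinguishable from it, and one is about 1.7 times as effective. Altered client binding is a plausible cause, although this assay does not establish the mechanism.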